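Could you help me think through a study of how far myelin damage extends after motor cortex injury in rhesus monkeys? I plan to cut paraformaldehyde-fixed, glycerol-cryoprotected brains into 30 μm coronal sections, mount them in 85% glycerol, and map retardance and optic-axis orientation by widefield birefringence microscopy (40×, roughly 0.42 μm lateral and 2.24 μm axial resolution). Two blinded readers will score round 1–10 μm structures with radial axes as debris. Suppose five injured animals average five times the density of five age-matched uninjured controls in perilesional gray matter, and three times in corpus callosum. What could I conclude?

Myelin's optic axis follows its lipid chains, perpendicular to the membrane layers. When a sheath breaks into vesicles, those layers curl into spheres and give the round, radial pattern you are scoring. Ordinary cell bodies lack such stacked membranes and are only weakly birefringent, while bright inclusions in phagocytes near a lesion largely derive from ingested myelin.

An intact axon seen end-on also gives a radial ring, so some could enter your counts, especially in gray matter, where fibers run in many directions. To explain your result, however, injury would have to multiply end-on axons three- to fivefold, including in the callosum, where fibers run mostly within the coronal plane. That is implausible in matched regions. Controls contain these profiles too, and a shared background pulls the ratio toward one. Your sections also span roughly thirteen times the axial resolution, so readers can settle doubtful objects by focusing through them: an axon continues as a tube, whereas a vesicle ends.

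Provided the differences hold up with each monkey as one replicate, you can conclude that the injury produces myelin damage both beside the lesion and in the corpus callosum, consistent with degeneration of fibers connected to the injured cortex. The relative increase is larger near the lesion, although each ratio has its own regional baseline. Damage therefore extends at least as far as the callosal sites you sampled.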